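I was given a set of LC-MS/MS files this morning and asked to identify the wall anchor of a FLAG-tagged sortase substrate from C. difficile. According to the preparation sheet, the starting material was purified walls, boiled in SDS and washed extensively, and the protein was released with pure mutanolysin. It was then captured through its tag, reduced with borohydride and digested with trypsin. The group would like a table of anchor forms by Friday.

Before building candidates, I should ask what could have cut these stems. When intact C. difficile is digested with the presumed amidase CD27L, anchors can lack L-Ala and start at D-Glu. A trimmed tetrapeptide then passes for an ordinary tripeptide because their formulas match. The cause could be that lysin or the cells' own hydrolases.

Neither was acting in this digest. These walls were boiled in SDS and washed, and mutanolysin is a well-characterized muramidase that cuts the glycan. I can use the standard muropeptide candidates, with L-Ala first and the sugars attached.

I will end the tryptic peptide at the sorting-motif threonine, then add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per meso-diaminopimelate (mDAP) and 57.0215 per Gly. Each stem also gets its reduced disaccharide, allowing for the glucosamine deacetylation common in this species. I will include monomers and dimers.

Then I will confirm the matches as usual, using sugar losses and stem fragments. Threonine-containing y ions carrying an extra 172.085 Da will identify mDAP as the attachment residue. The table can list conventional stems, with stereochemistry inferred from known wall chemistry.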